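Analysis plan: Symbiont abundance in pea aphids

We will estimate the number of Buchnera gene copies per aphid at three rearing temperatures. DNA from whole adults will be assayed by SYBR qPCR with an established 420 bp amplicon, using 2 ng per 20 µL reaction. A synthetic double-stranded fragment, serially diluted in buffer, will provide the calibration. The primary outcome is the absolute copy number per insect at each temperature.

All reactions will receive 0.05 ng/µL non-target DNA through the master mix. Otherwise, the DNA-poor calibrators may amplify this long target less efficiently than aphid extracts, biasing counts upward even with acceptable calibration statistics.

Before estimating copies, we will baseline-correct each raw curve in LinRegPCR and regress log10 fluorescence on cycle over four to six exponential cycles. Efficiencies, calculated as 100 × (10^slope − 1), must be 70–110% and similar for calibrators and extracts. Because supporting evidence is narrow and excludes insects, an initial plate will compare supplemented and unsupplemented reactions.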